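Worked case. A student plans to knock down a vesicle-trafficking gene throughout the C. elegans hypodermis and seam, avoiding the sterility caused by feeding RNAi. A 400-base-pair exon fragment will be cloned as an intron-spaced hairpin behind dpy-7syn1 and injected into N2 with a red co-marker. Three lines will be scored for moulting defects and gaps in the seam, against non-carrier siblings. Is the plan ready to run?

Compare where the reagent is produced with where it is required. The second region is larger than the first, so the plan contains an unstated transfer step. Such steps are easily taken for granted when cells touch and transport machinery exists, but neither condition guarantees a response in the recipient.

The unstated step here is silencing of the seam by RNA from the hypodermis. If it fails, the student will overestimate the extent of knockdown and may report that seam cells tolerate losing a gene that they still express.

With this design, local knockdown is the better starting expectation. A GFP hairpin driven by a dpy-7 promoter, apparently dpy-7syn1, can remove much of the hypodermal signal without visibly affecting scm::GFP, even with systemic RNAi intact. No mechanism is known. The evidence is qualitative, and other laboratories observe spread from other tissues, so the outcome needs checking.

The plan needs two additions. One is a seam construct, with the same hairpin driven by the first intron of srf-3 fused to a minimal pes-10 promoter. Retain dpy-7syn1 for the hypodermis, as native dpy-7 is weakly active in dividing seam cells and ensures neither coverage nor sparing. The other is a GFP-hairpin test of each driver against reporters in both tissues. Fix each tissue's exposure on non-carriers, and classify every carrier's signal as absent, reduced or unchanged before interpreting any phenotype.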